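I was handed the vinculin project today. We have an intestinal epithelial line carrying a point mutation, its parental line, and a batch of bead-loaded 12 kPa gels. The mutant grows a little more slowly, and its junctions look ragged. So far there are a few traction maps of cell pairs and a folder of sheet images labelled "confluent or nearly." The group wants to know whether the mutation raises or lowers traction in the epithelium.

My first concern is the parental baseline. Control traction can drop nearly threefold between about 80% coverage and closure. If the mutant stays at a middle level, I could get either sign from perfectly matched fields. Evidence for that reversal is slim and the mechanism unproven, so I have to test it here.

I will therefore cross genotype with coverage: parental and mutant, each at about 80% and fully closed. I cannot average that folder, because mixing nearly closed fields with closed ones could cancel opposite effects. The pairs can tell me about cell-cell forces, but they cannot stand in for sheets.

I need a seeding pilot so that everything reaches its target after the same time in culture. The mutant will probably need heavier seeding. I will include intermediate coverages to find where parental traction changes, if it does.

Then I will run all four conditions together, with three gels each in at least three independent experiments, and more if the pilot is noisy. For every field I will record coverage, cells per area and T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. I will use only cell-covered area and one set of reconstruction settings.

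After averaging by gel and then by experiment, I will calculate E = ln(T_mutant / T_parental) at each coverage. The interaction is E_closed − E_80%, with a confidence interval across experiments.

The figure that matters most is absolute traction against coverage, since it shows which line changes. If the parent falls and the mutant stays level, I will write that the mutant lacks the confluence-associated drop. Higher traction at closure would not by itself establish greater contractility. Before calling anything level, I need a narrow interval and a signal above measurement noise. I will also plot traction against density, because the mutant could simply be less crowded.

If only one state proves usable, my conclusion will name it and say that the direction may differ elsewhere.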